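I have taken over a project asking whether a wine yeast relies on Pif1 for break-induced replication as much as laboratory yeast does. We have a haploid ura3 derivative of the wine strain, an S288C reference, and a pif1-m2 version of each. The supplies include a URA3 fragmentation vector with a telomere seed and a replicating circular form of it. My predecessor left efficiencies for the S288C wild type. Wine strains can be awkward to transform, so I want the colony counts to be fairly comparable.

My main decision is what to divide by. The supplied circle looks safe because it needs no repair, but a circle with a telomere seed can give no colonies in pif1-m2. I could easily blame that on the wine strain's poor competence. Worse, a partial loss would inflate the mutant's efficiency and suggest that this yeast hardly needs Pif1.

The failure is known only for one vector in S288C, and nobody should assume that its cause is settled or that it extends to wine yeast. Here is my plan.

1. I will obtain a URA3 CEN/ARS plasmid that contains no telomeric DNA.
2. I will pilot both circles in all four strains, plating the mutants' seed-bearing transformations whole and undiluted. The other combinations will get a dilution series, since the seed-free plasmid may yield more even in wild type.
3. I will read the raw counts first. If both circles fail, I will troubleshoot competence or selection. If only the seed-bearing one fails, and only in mutants, I will suspect an incompatibility that tells me nothing about repair. Blaming the seed itself would require the same backbone without it.
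4. For the assay, I will split each competent preparation and add 100 ng of linear vector to one portion and 100 ng of seed-free plasmid to another.
5. I will divide each colony count by its plated fraction, then divide the linear yield by the seed-free yield.
6. I will do this for all four strains in at least three independent experiments, comparing each mutant with its own parent.

My predecessor's numbers cannot fill in for wild type. A more efficient control lowers the ratio without any change in repair. The old circle would be acceptable only if its yield relative to the seed-free plasmid were similar across all the strains I compare.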